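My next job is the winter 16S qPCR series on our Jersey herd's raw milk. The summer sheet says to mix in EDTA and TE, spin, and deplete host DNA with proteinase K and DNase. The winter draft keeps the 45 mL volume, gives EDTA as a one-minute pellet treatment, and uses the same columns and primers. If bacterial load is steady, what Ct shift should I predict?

The chemicals match, but one version clears the background material while it's suspended and the other waits until it's packed solid. I can't assume those are interchangeable, because a compact lump may outlast a quick treatment even with ample reagent.

My winter lump would be casein, and its residue would probably hamper proteinase K. I'd predict Ct values about 1.6–2 cycles higher, which would pass for a three- to fourfold seasonal decline.

To avoid the clot and keep that signal, EDTA has to go in before centrifugation. I'll correct the draft to 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, mixed and then spun at 13,000 × g for 20 minutes at 4 °C. I'll check that each first pellet is free of clots.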